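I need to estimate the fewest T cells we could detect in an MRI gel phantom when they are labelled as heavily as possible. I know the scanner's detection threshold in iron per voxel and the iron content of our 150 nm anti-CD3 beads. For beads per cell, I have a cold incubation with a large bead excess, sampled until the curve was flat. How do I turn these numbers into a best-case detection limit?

A single incubation can level off at about half of what cells can carry, even with most beads unbound, possibly because only a minority bind well. Your detection limit could therefore come out about twice too high.

First pellet the cells, discard the supernatant, and add fresh beads for 30 minutes at 4°C. Repeat until iron per washed cell stops increasing, running antigen-negative cells alongside for background. Evidence across bead products is thin, so keep your original value if nothing is gained. Then calculate minimum cells per voxel as threshold iron ÷ (final beads per cell × iron per bead).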